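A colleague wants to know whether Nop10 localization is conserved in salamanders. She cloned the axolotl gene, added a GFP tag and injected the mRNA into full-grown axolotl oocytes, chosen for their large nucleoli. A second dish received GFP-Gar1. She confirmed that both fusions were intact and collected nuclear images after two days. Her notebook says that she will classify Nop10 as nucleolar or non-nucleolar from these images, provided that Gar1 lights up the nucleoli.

Her rule can support a positive call, but it cannot support a negative one. These nucleoli existed long before the mRNA arrived, so she is testing whether new Nop10 can join them. Nop10 belongs to the early-assembling H/ACA core, where places are probably filled and seldom vacated. In Xenopus oocytes, tagged Nop10 does not detectably accumulate although Gar1 does. A working Gar1 control therefore offers no guarantee for its partner.

She should pilot the same two mRNAs in one- or two-cell axolotl embryos, whose dividing cells will make new complexes. She should use the lowest clearly visible dose and image after gastrulation, going by stage because axolotls develop more slowly than Xenopus. In both materials, she should divide background-corrected nucleolar intensity by that of the nucleoplasm in unwashed nuclei. Clear enrichment in embryos would support residence even if the oocyte ratio were one. Extra mRNA is unlikely to overcome occupied sites.

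The exchange explanation is untested, and success in embryos is known for frog dyskerin but not for Nop10. Her pilot must decide which system to use.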